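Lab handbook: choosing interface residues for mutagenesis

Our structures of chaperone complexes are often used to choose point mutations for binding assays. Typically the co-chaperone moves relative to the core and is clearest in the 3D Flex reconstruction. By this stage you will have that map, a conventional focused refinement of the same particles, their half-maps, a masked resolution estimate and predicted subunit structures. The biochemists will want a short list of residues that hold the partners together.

Establish whether the side-chain density is trustworthy before ordering primers. A salt bridge built into noise can waste months.

1. Use the gold-standard focused refinement as the reference. Its halves were refined separately, whereas the 3D Flex halves share a deformation model that may make their noise agree.

2. Generate unmasked and identically tight-masked FSCs for both unfiltered pairs. For Fourier coefficients F₁ and F₂ in a shell, use Re Σ(F₁F₂*) / √(Σ|F₁|² Σ|F₂|²). The unmasked calculation is essential because masking can remove signs of overfitted solvent, and noise substitution only corrects the mask's own contribution.

3. Inspect the unmasked tails as far as Nyquist, where they should lie near zero. Mark the start of any shelf, hump or upturn that the reference lacks, because detail at that resolution and finer is suspect. If the reference has it too, investigate common inputs, such as duplicate particles.

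4. Assess local resolution and density for the core and co-chaperone in both maps. A global number says little about an interface.

5. When the tail is clean and density improves, refine in the flexible map to its local resolution. Choose specific contacts only where side chains are actually resolved.

6. When the tail is suspect, take no side-chain contacts from the flexible map. If the co-chaperone is resolved at a clearly coarser level than the onset, filter to that level or slightly coarser and fit its predicted structure with distance restraints. Refine the assembled complex against the conventional map, retaining reference restraints. This preserves the placement without fitting doubtful detail.

7. Verify helix positions in the filtered density and obtain a model-map FSC against the conventional map. Pass on both half-map curves and each region's map source so others can judge the evidence.

8. Label candidates as resolved contacts or as members of a probable binding surface. Scan several residues for the latter, because a docked fold does not establish pairings.

The effect of this artifact on protein density is uncertain, and passing the check does not exclude bias, so treat every contact as a hypothesis for the assay.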